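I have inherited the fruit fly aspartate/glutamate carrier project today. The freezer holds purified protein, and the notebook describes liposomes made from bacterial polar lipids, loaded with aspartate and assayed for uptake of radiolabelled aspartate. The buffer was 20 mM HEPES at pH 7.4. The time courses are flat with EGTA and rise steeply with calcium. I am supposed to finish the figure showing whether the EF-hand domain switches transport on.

My concern is that calcium was doing two jobs. These lipids include anionic species, and with almost no salt, chelation removes their counter-charges. That can abolish uptake, so adding calcium back could make an unregulated carrier look switched on. Above all, I need magnesium in both conditions and a construct without the sensor.

First, I will treat the buffers with Chelex at 3 g/L before adding magnesium, and measure residual calcium by ICP-MS if I can.

Next, I will strip the protein for 30 minutes with 50 mM each of EGTA and EDTA. I will desalt into 5 mM EGTA without EDTA, which would capture my magnesium. Reconstitution gets 5 mM EGTA and about 3 mM ultrapure MgCl₂, so the membranes form with divalent cations present.

My calcium-free buffer will contain 20 mM HEPES at pH 7.4, 5 mM EGTA and about 1.5 mM free Mg²⁺. Magnesium stays in the gel-filtration and wash buffers too. For one metal, total = free + total EGTA × free/(Kd + free), using the apparent Kd for my pH, temperature and ionic strength.

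For 1 mM free calcium, I need about 6 mM CaCl₂. EGTA is then saturated, so about 1.5 mM total magnesium matches the other condition. I must readjust the pH afterwards.

I will run the transport domain alone in both buffers. Similar stimulation would mean that the sensor is not responsible. If it is inactive without calcium, I will titrate magnesium until uptake plateaus. I also want a folded mutant with alanines replacing the calcium-coordinating residues. Full activity would argue against magnesium or trace calcium activating that site.

Finally, I will normalise initial rates to moles of incorporated protein, and claim regulation only if the wild type responds and neither control does. The evidence comes from one carrier, and destabilisation is inferred, so any claim about leaky membranes needs a leakage assay.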